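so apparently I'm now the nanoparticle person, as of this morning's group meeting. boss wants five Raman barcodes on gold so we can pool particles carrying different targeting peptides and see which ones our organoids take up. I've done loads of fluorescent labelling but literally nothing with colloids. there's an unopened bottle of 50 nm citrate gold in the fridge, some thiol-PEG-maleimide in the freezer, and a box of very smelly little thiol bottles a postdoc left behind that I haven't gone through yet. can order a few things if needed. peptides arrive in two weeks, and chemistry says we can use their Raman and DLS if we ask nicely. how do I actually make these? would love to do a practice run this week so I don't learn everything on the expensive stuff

Make each barcode separately by adding a Raman reporter to the gold, protecting it with PEG, then attaching the peptide. This week, take one reporter all the way through using a cheap cysteine peptide.

Go through the box in a fume hood, looking for aromatic thiols. Good candidates are 4-mercaptobenzoic acid, 2-naphthalenethiol, 4-bromobenzenethiol, 4-mercaptobenzonitrile and the disulfide DTNB. Order 5 kDa methoxy-PEG-thiol, and check that your maleimide PEG is at least as long and your peptides have a free cysteine.

Thiols displace the citrate whose negative charge keeps the particles apart. Thiophenols with electron-withdrawing para groups tend to preserve more charge, so practise with the nitrile. Skip 4-amino, 4-hydroxy and 4-methoxythiophenol, which carry electron donors and can clump the gold before the PEG goes on.

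As a starting recipe:

- Add 10 µL of 100 µM reporter in ethanol to 1 mL of OD 1 gold while vortexing, and leave for 15 minutes. Try a third and triple that dose too, keeping the highest that stays pink. Blue or grey means aggregation.
- Add freshly dissolved maleimide PEG to 1 µM, then methoxy PEG to 10 µM after 15 minutes. Leave for an hour.
- Wash three times at about 3,000 g for 10 minutes in low-bind tubes, using 10 mM phosphate, pH 7, with 0.01% Tween 20.
- Add peptide to 5 µM straight away, since maleimide hydrolyses. Leave for two hours, quench with 10 µM cysteine, and wash into PBS.

Expect the absorbance peak to shift only a few nanometres and the DLS diameter to grow by roughly 15 to 30 nm. Coated particles should stay pink in PBS while bare gold turns blue. If yours clump, use less reporter or more PEG. Never freeze the gold, and keep DTT away from it.

Record each tag at 785 nm, then check that you can unmix a known pool using those spectra, since bands overlap and brightness differs. If they're too dim, try near-infrared dye reporters or bought silica-coated tags.

For the organoids, reserve one barcode for a scrambled peptide, and swap the pairings in a repeat to show that uptake follows the peptide.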